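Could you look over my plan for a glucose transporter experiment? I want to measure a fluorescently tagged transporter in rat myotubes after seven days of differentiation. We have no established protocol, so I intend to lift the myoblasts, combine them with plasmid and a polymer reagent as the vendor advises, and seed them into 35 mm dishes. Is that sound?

Your signal comes from cells that both take up DNA and fuse. In mouse C2C12 cells, polymer transfection in suspension can give weak expression and, judging by appearance, poor differentiation. For your rat cells that is only a risk, but avoiding it is nearly free. If you need suspension, first compare day 7 fusion and expression against attached transfection and cells replated without complexes. Otherwise, transfect attached myoblasts at about 95% confluence. If the transfection solution replaces the medium, start with 400 µL per dish, since halving it can reduce expression.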